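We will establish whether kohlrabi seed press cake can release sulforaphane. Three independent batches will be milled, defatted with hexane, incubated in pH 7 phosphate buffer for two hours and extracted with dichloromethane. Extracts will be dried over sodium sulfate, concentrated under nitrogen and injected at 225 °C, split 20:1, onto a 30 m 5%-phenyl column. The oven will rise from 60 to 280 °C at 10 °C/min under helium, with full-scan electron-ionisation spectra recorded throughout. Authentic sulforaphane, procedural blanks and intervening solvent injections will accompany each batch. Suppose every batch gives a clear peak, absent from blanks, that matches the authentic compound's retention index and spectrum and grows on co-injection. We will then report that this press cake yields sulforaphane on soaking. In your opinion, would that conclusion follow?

What reaches the detector is whatever survives the hot inlet or forms inside it, so we need to connect that peak back to the soaked cake. Matching retention index, full spectrum and co-injection together make a strong case that the eluting compound is sulforaphane. Its likely companions, including sulforaphane nitrile, iberin and erucin, differ in retention and fragmentation.

Could we get this peak if soaking had released nothing? The obvious candidate is intact glucoraphanin breaking down in the injector. However, glucoraphanin is an ionic sulfate carrying a sugar, so it stays in the buffer during dichloromethane extraction, and drying the extract further limits aqueous carryover. Erucin can be oxidised to sulforaphane, but we add no oxidant and concentrate under nitrogen, making the workup an unlikely source of a clear peak in every batch. Contamination or carryover from the standard should show in the procedural blanks and intervening solvent injections.

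Heat does matter in the other direction. Sulforaphane partly decomposes in hot inlets, notably to 3-butenyl isothiocyanate, and we may lose some at 225 °C. That would compromise a yield measurement or make an absent peak hard to interpret, but here we have detected the intact compound. Likewise, myrosinase damaged during pressing, or proteins that steer hydrolysis towards the nitrile, would shrink the signal and could not explain a false positive.

Finally, some sulforaphane might have formed when the seeds were crushed, before we added buffer. That would matter if we claimed that all of it arose enzymatically during those two hours. Our statement is only that the cake yields sulforaphane on soaking, which holds whether the compound is freshly formed or washed out.

The risk of a misleading identification looks low, and I am confident that the conclusion would follow from the results described. We should go ahead as planned and report that this press cake, milled and defatted as stated, yields sulforaphane on soaking.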